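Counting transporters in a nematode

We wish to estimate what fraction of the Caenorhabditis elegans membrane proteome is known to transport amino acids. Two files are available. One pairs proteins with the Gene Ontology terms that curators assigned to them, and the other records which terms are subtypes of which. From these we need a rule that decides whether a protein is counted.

A label arises from two claims: the protein performs function t, and t implies the root function through is_a links. Evidence codes address only the first, so one false link mislabels correctly annotated proteins beneath it.

Let D(t) contain t and its descendants. Compare each contributing term's definition with "moves amino acids across a membrane" to locate wrongly attached terms f. Then

Allowed = D(root) − ⋃ D(f).

Count proteins directly annotated to an allowed term. For release 2025-03-16, subtract D(GO:0004970) from D(GO:0015171), because glutamate-gated channels carry inorganic ions.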